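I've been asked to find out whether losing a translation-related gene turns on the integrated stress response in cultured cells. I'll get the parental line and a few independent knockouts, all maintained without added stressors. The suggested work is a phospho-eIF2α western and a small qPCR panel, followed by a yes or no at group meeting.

What would a no be worth? K562 cells without IGHMBP2 look negative on those assays, yet their ATF4 translation readouts are modestly up. Low, sustained eIF2α phosphorylation probably explains that, although changed reinitiation after ATF4's upstream open reading frames (uORFs) remains possible. I can't assume my cells behave likewise, so I'll look.

I need a flow reporter with mApple behind those uORFs and separately driven EGFP, checked for inducibility with thapsigargin. I'll collect median red/green ratios on four days, scaled to each day's vehicle-treated parent. I must plot the colors individually too. If green alone shifts, the gap has to disappear with mutated uORFs before I mention ATF4.

The easy thing to forget is giving the parent the inhibitor. Every line gets DMSO or 500 nM ISRIB for 24 hours, and I'll test genotype by treatment on log ratios. I also want a TagBFP-tagged rescue beside TagBFP alone.

I'll say "consistent with a mild response" only if the knockouts run higher and both ISRIB and rescue significantly narrow that difference.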